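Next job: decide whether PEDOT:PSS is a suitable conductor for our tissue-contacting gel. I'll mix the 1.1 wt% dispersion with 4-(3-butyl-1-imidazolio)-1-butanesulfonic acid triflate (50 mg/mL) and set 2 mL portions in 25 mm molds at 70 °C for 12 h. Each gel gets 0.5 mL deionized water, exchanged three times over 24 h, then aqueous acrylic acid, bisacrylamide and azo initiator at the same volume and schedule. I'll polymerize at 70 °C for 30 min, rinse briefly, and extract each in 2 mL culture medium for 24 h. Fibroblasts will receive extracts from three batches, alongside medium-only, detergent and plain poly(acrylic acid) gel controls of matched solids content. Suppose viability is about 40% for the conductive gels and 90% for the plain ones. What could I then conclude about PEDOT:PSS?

The obvious reading is that PEDOT:PSS is cytotoxic, since the plain gels went through the same polymerization and were well tolerated. However, only the conductive gels received the ionic liquid, about 100 mg each, and it is a strong acid.

My washes are too small to be sure of clearing it. If a gel stays near 2 mL, each 0.5 mL exchange removes at most a fifth, leaving roughly 25 mg after all six. Even a gel shrunk to 0.5 mL would keep about 1.5 mg. Extracted into 2 mL, that spans a few millimolar to tens of millimolar, and the upper end could overwhelm the medium's buffer and kill fibroblasts by itself.

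I could therefore conclude that this preparation releases something harmful, but I could not blame PEDOT:PSS. I'll wash both gel types in large, repeated volumes of buffer until the pH holds steady, check extract pH, and test an ionic liquid dilution series alongside. If viability recovers, the fault was a removable residue and PEDOT:PSS remains a candidate.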